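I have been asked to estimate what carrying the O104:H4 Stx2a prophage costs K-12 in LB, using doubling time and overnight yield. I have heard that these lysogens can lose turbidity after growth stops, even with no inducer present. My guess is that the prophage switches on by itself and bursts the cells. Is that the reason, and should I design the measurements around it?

The crash is real in some of these lysogens, which double normally yet finish around 70–90% below the parent's OD. My explanation is likely, though short of proven. Either way, doubling time would miss the loss, and an endpoint would disguise it as weak growth.

So yes, I should plan for it. I need triplicate 24-hour curves under containment, plus stx2a-to-gapA qPCR on exponential starters and final cultures. A lysogen-only fall with a thousands-fold ratio increase would support lysis. I will report growth rate and stationary-phase loss as separate quantities.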